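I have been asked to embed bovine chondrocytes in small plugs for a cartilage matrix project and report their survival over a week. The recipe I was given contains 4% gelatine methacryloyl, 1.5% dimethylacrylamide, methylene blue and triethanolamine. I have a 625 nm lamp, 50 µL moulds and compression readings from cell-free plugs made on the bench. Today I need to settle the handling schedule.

The dimethylacrylamide decides my schedule. Most of it can remain free in a freshly set plug, and its toxicity climbs steeply with temperature. Hurrying the plugs into warm rinses would heat the chondrocytes before the monomer had left.

I will therefore add freshly harvested cells to ink cooled as far as pipetting permits, then illuminate at 4 °C, initially for ten minutes at about 44 mW/cm². A cell-free plug must last an hour at 37 °C to show that it has crosslinked. Each sample gets two ten-minute washes in 3 mL of medium at 4 °C, then new medium, before any warming.

The old compression readings may no longer apply, because prechilling makes some gelatine methacryloyl gels stiffer. I will standardise the time spent cold and remeasure.

This protection has only thin support, from fibroblasts, so I must check that chondrocytes tolerate the chilling alone. I will then score survival on days 0, 1 and 7 against bench-cured plugs, since some deaths only show overnight.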